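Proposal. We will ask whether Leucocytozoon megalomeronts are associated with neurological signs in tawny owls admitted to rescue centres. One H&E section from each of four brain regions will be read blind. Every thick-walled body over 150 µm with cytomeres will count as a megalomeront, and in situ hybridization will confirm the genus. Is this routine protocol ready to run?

Review. The scoring rule gives a name to a shape without asking what the shape is built from. Such rules collect impostors, since normal anatomy can supply a boundary as readily as the process under study. In automated pollen assays, for instance, stained droplets of what is probably cytoplasm are accepted as grains, and viability is overstated.

In owl brain, ordinary meronts can crowd a blood vessel until it resembles one encapsulated megalomeront about 300 µm wide. Hybridization confirms the parasite either way. You could therefore blame megalomeronts for illness while overlooking vascular obstruction. How often clusters occur is unknown, as they have been recognised in very few birds.

The protocol needs a test of the wall before it starts. Add adjacent 2 µm sections stained for alpha-smooth muscle actin, with normal vessels as internal controls. Score a cellular lining, erythrocytes inside an unbroken wall, and branches or capillary connections. Where labelling and anatomy concur, record an intravascular meront cluster and note any occlusion. Require a single host cell with a central body (its enlarged nucleus) for a megalomeront, cutting more levels as needed, and keep undetermined structures in a third category.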